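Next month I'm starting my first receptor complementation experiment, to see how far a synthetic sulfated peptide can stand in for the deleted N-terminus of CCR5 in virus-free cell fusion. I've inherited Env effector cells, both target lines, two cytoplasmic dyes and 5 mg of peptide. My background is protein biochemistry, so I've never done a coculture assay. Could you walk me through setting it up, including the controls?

Start with a peptide-free pilot to confirm that full-length targets fuse. For rescue, include a cool hold with peptide present throughout, since truncated CCR5 appears to engage slowly and only with peptide bound.

- Seed targets overnight to about 70% confluence in 96-well imaging plates.
- Label effectors and targets with different dyes (typically 1 to 5 µM, 30 minutes, serum-free), then wash thoroughly.
- Detach effectors without trypsin and add about 20,000 per well, together with 0, 25, 50, 100 or 200 µM peptide, in triplicate.
- Hold for two hours at the warmest temperature preventing fusion, about 27°C for truncated CCR5 and 18°C for full-length.
- After two hours at 37°C, still with peptide, score double-labelled cells among at least 300 targets fused with or touching effectors, excluding mere overlaps.

Include full-length targets with and without peptide, Env-negative effectors, maraviroc (1 µM) and, ideally, unsulfated peptide. A saturating gp41 inhibitor added just before warming should prevent dye mixing, confirming arrest. The hold's benefit varies with Env, so also run direct 37°C cocultures. Compare surface CCR5 using an extracellular loop antibody.

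Use 50 µL wells to conserve peptide, and freeze neutral aliquots because acid strips sulfates. Subtract no-peptide fusion and divide by full-length fusion to get rescue under these favourable conditions. Vary the hold length before calling it maximal.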